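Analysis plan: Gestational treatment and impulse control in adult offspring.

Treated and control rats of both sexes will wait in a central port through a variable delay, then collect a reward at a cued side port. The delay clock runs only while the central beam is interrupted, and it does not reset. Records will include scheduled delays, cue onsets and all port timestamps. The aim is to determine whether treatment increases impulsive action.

These records arise from a movement with two stages, leaving the center and entering a reward port. A rat can cancel between them, and canceled responses are roughly two to seven times as common as finished ones. Scoring only reward-port entries could therefore understate an impairment.

We will use two primary outcomes. A premature initiation is a pre-cue withdrawal followed by a quick return with no reward-port visit. A false alarm is a reward-port entry before the cue. A blinded analyst will set duration limits to remove flicker and disengagement.

After excluding correction trials, we will divide each animal's counts by its trial number, allowing several events per trial. Rates will be calculated separately for delays up to four seconds and those above, so that easy trials cannot mask an effect. Models will test treatment, delay category and their interaction, accounting for sex, litter and repeated measures.

Both outcomes will be reported, since initiations are not established as always more sensitive. A separate activity test will assess possible hyperactivity.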